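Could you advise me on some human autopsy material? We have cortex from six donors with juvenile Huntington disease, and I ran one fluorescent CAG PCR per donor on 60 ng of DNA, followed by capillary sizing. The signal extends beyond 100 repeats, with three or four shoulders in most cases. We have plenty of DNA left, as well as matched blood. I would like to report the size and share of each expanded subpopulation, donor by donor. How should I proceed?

What stands out is that each shoulder has been seen in only one amplification. Your 60 ng supplies roughly 9,000 copies of the mutant allele, which sounds ample, but possibly few of the long ones get copied in the early cycles. A peak's sampling coefficient of variation is about 1/√(Nef), for N copies, amplifying fraction e and peak share f. A 4% shoulder would vary by about 5% if everything amplified, and by about 50% if one template in a hundred did. DNA mass cannot tell you which applies. The evidence for shifting peaks is slim and comes from mouse tissue, so begin by testing your material.

1. Set up about eight separate PCRs from each of two or three donors. Inject one product repeatedly as well, which isolates the instrument's contribution.
2. Amplify every donor independently at least three to five times, with a capillary run for each tube. Raise the number to (s/d)² when necessary, where s is the pilot standard deviation and d is the standard error you need.
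3. Use blood as an approximate reference for inherited length and peak width, remembering that it can expand too. Individual stutter teeth are not subpopulations.
4. Scale each trace to unit area, then add Gaussians to its envelope until they explain about 98%.
5. Pair components across a donor's reactions, using a tolerance much smaller than the gaps between them. List mean position, height and area, each with its standard deviation, and the number of reactions containing the peak.
6. Repeat some samples at 180 ng. Real shoulders should hold their positions, while chance ones should move or flatten.
7. Check areas with known mixtures of two repeat lengths, since the longer allele will be underrepresented.

Mark any shoulder that is sporadic or absent from the donor's mean trace. Where little survives, publish that mean distribution and the expanded fraction.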